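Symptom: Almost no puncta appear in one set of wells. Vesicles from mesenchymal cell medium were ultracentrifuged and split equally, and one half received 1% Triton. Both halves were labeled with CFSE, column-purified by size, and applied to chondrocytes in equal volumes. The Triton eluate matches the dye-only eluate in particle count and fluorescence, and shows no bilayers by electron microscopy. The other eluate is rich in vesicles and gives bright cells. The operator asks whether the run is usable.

Diagnosis: The run is usable, and the dark wells are the intended result.

A Triton control becomes misleading when particles outlast the treatment, take up CFSE, and leave the column in the vesicle fractions. Resistant vesicles or protein aggregates can then keep cells nearly as bright as those given untreated material, even with clean dye-only wells. In this run, the treated eluate has blank-level particle counts and fluorescence and no visible bilayers. The material that would cause that problem has been removed, so there is no reason to strengthen the lysis or add a density gradient on that account.

Action: Continue with the normal analysis. Set an intensity threshold from the blanks, leave out large autofluorescent debris, and measure fluorescent area in every condition. Express the remaining signal as 100 × (treated − dye-only) / (untreated − dye-only), and give a confidence interval across independent preparations. Report the low value as evidence that the chondrocyte signal comes from a detergent-sensitive source, consistent with the vesicles seen in the untreated eluate.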